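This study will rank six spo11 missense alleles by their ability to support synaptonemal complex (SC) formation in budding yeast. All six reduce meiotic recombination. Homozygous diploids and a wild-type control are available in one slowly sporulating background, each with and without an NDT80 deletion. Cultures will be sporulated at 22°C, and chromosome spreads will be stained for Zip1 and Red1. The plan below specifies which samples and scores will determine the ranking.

**Samples.** Only NDT80 diploids will enter the ranking. Extended arrest can bring some severe alleles to SC in nearly every nucleus yet leave others almost unchanged, probably through continued break formation. Equal arrest times therefore cannot remove the bias, and an arrested wild type cannot reveal it.

**Staging.** Each strain will have a pilot time course bracketing 24 hours at 22°C and will be harvested at its own peak of Red1 staining and SC. At least 100 nuclei will be chosen by Red1 signal, with additional slides scanned as needed.

**Scores.** Nuclei with at most one Zip1 line will be negative, since that line may be a polycomplex. Two or more lines will define partial SC, and lines throughout will define full SC. We will report (partial + full) / Red1-positive nuclei and full / (partial + full).

**Validation.** The order should persist in flanking samples and broadly agree with physically measured crossovers in unarrested cultures at 22°C. Any ndt80 results will be presented separately, as the capacity to synapse given extra time.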